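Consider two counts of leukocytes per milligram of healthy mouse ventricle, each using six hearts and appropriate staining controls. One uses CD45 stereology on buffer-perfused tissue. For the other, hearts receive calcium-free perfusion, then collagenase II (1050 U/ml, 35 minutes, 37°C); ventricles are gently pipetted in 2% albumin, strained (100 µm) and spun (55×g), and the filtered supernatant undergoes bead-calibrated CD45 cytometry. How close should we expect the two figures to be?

Stereology counts cells where they sit, whereas cytometry counts those that survive isolation, so I need to size the losses. Both preparations are perfused, which largely removes free blood as a source of disagreement.

My main worry is that leukocytes pellet with the myocytes. A leukocyte is roughly 8 to 10 µm across, while a myocyte has the volume of a sphere of roughly 35 µm. Settling speed scales with diameter squared, so myocytes fall around fifteen times faster. At 55×g, I estimate that leukocytes move 0.5 to 1 cm per minute, while myocytes clear a 5 cm column within about a minute. A spin that short would cost perhaps 10 to 20% of the leukocytes. Fluid trapped in the pellet adds little, since a few tenths of a millilitre is only a few percent of a 10 ml suspension. Losing most of the cells would take a spin of several minutes or a shallow column, so I would keep it to about a minute.

I also wonder whether digestion releases the cells intact. Collagenase delivered through the coronaries has only around 10 µm to diffuse from each capillary, which takes seconds against the 35 minutes allowed. At 1050 U/ml, the enzyme is unlikely to be limiting, and CD45 is abundant and tolerates collagenase well. Albumin limits sticking, and free leukocytes pass easily through 100 µm mesh. Residual fragments, attachment to myocytes and cell death might together cost another 10 to 25%. The counting beads will not correct these upstream losses.

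Multiplying those rough recoveries, I expect cytometry to give about 60 to 80% of the stereological figure, with both probably in the low thousands per milligram. With section shrinkage corrected and tissue weights on the same basis, they should agree within a factor of two, and a severalfold shortfall is unlikely.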